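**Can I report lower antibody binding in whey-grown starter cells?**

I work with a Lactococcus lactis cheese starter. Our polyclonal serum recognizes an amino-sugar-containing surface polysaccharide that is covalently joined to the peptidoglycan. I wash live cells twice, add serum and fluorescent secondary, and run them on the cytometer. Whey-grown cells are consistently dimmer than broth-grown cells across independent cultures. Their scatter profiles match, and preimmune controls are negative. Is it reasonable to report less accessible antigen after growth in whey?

**Best answer**

The standard approach is to compare background-subtracted fluorescence after live staining, and its weakness is that it counts only antigen that survives the washes. That matters for deep-rough Gram-negative bacteria with a loose, amino-bearing capsule. They can stain faintly and unpredictably unless they receive dilute formalin before washing, which probably cross-links the polymer to the cell surface.

Your polysaccharide is already covalently attached to peptidoglycan. Ordinary buffer washes will not strip it, so you have no such reason to add fixative, and you can read your data in the normal way.

For each culture, subtract the mean fluorescence of its secondary-only tube from that of its stained tube. Keep cell numbers, serum dilution, gates and detector settings the same for both media. Then report the whey-to-broth ratio with a confidence interval, treating independent cultures as the replicates.

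Your phrase "less accessible antigen" is appropriate. Antibody binding reflects both the amount of polymer and its exposure, so a claim about total production would need a separate chemical measurement.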